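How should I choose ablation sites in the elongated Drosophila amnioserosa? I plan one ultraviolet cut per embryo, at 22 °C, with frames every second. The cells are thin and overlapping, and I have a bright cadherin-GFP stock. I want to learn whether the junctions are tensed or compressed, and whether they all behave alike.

Best answer: You'll be firing into a volume while seeing only one of its contents. Whenever an intervention reaches further than the view used to aim it, the intended target gets credit for the effects of everything else that was struck.

Here the unseen bystanders are nuclei, which often extend under junctions. Most amnioserosa cuts move inward, but occasional outward movement correlates with nuclear hits, for unknown reasons. You could therefore understate compression and describe a class of tensed junctions that doesn't exist.

Add histone-RFP and cut away from nuclei. Just before firing, take a stack from the junctions down through the nuclei, and pick a site with none beneath it, counting those of neighbouring cells. Let the damage in pilot cuts set your clearance. Image the nuclei again afterwards, score hits without knowing the direction of movement, and report those cuts separately. Consider local tension only if outward movement persists with nuclei spared.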